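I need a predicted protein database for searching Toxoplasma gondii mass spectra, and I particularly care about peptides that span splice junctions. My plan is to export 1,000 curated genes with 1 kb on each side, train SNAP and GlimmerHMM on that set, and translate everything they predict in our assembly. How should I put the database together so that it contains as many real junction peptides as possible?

Make two training exports before you translate anything: give SNAP 250 bases on each side of every gene, and give GlimmerHMM 1,000.

A junction peptide can only be matched if the database has the right splice junction, so your search depends on exon boundaries. With this many T. gondii training genes, 1 kb flanks leave SNAP up to about ten percentage points worse in both exon sensitivity and specificity than 250-base flanks do. You would lose real exons and add wrong ones, on a scale that can wipe out the advantage of having 1,000 training genes over 250. GlimmerHMM's exon scores are nearly the same either way, but short flanks cost it around five points of per-nucleotide accuracy, so leave its export long.

Here is the order I would work in:

1. Set aside one chromosome, and take your training genes from the rest.
2. Export that same list at the two lengths. Check that exon coordinates fit each extracted sequence, and fix rejected genes.
3. Train each program on its own export and run it across the assembly.
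4. Score within curated genes on the chromosome you set aside, demanding a match at both exon ends. Divide exact matches by real exons for sensitivity, and by predicted exons for specificity. Don't rely on whole-gene accuracy, which barely reflects this problem.
5. Translate both sets of predictions, add your curated proteins, remove exact duplicates, and tag each entry with its source.
6. Add your normal host, contaminant and decoy sequences.

Even with the shorter flanks, SNAP will get more than half of the exons wrong, so treat its entries as candidates for the spectra to support. Build the database from the 250-base SNAP model and the 1,000-base GlimmerHMM model, and run your search against that.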